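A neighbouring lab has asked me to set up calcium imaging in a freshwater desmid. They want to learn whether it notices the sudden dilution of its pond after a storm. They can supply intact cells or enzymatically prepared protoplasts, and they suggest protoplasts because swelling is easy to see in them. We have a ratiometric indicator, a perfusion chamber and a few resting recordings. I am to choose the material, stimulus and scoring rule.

A cell without a wall does not necessarily give a stronger osmotic calcium signal. In Chlamydomonas, wall-deficient strains can be silent on dilution while walled cells spike, and salt can reverse that order. The evidence is slim and the cause unsettled, so I must test this afresh in a desmid. Still, flat protoplasts alone could never show that the intact alga ignores rain.

I will make intact cells the main preparation and run protoplasts beside them, matching the starting medium and using steps that both survive. For intact cells, I will extend the series to water with 50 µM CaCl₂, since gentle dilution might miss the response.

I will record at five frames per second and divide each ratio by its fitted baseline. A cutoff of 1.03 for two frames suits Chlamydomonas with Oregon Green BAPTA and Texas Red, but mine needs checking against our resting noise and a positive control. If either preparation stays flat, I will verify that its indicator responds before interpreting the silence.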